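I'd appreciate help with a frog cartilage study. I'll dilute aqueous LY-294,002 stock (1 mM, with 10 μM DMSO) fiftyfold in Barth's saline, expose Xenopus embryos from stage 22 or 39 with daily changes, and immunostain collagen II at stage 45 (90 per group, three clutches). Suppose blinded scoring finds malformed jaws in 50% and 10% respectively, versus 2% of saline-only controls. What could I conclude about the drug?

The obvious reading is that 20 μM LY-294,002 disrupts jaw cartilage development. Your controls lack DMSO, so could the solvent be responsible? Fiftyfold dilution leaves 0.2 μM DMSO, whereas embryos routinely tolerate 0.1%, roughly 14 mM. You are about 70,000-fold below that, so saline is an adequate control.

The drug interpretation therefore holds. Exposure from stage 22 clearly causes jaw malformations (45 of 90 versus about 2 of 90), consistent with a role for PI3K signalling. Starting at stage 39 has at most a small effect, with 9 of 90 being statistically borderline. The earlier, longer treatment, which spans neural crest migration and cartilage condensation, is much more damaging.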